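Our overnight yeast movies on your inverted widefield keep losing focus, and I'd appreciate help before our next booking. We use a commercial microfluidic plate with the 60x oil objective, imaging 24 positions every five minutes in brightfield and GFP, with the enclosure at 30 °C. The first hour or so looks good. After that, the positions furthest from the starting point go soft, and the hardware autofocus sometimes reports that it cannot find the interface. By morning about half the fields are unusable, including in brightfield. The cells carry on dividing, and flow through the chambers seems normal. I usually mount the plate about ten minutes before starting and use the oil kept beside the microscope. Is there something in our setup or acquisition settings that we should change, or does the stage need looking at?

My best bet is that the oil film is thinning as the objective travels, which would explain why distant positions fail and the autofocus loses the interface. Ten minutes is also too short for thermal equilibration. I wouldn't suspect the stage yet.

- Clean the glass and objective, then spread a thin, bubble-free film of oil across the whole imaging area and add a drop to the lens. Check that the oil is suitable for 30 °C. Cluster your positions, visit them in a serpentine order, and reduce stage speed to about a quarter.
- Warm the enclosure for at least two hours with the oil inside, and let the mounted plate settle for 45 to 60 minutes, with flow running, before setting focus.
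- Make sure the plate is flat and clamped, with slack in the tubing, since tilt can put distant fields outside the autofocus range. Save a separate Z position and offset for each field.

Before your booking, try a two-hour run with one-minute intervals to exaggerate the travel. If a field fails, look for bubbles or a broken oil contact. Recovery after re-oiling points to oil, whereas recovery with refocusing alone suggests drift or tilt.

If it still fails, send us the autofocus log and position list so we can check the insert and stage levelling. A 40x air objective would avoid oil altogether, if your GFP is bright enough.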